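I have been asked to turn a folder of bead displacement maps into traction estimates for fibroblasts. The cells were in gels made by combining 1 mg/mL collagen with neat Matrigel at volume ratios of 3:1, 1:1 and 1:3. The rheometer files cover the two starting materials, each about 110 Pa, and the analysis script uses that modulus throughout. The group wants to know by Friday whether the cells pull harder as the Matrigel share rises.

My tractions scale with the modulus, and nobody measured the mixtures. Each ingredient dilutes the other, stiffness drops faster than concentration, and sparse collagen fibrils connect poorly. I expect the 25% Matrigel gel to stay near 110 Pa, but the 50% and 75% gels to be softer than either starting material. Using 110 Pa there would make easily moved beads look like stronger pulling. That pattern has narrow support, so I will measure three fresh gels per ratio from the same lots and give the script each mixture's own modulus.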